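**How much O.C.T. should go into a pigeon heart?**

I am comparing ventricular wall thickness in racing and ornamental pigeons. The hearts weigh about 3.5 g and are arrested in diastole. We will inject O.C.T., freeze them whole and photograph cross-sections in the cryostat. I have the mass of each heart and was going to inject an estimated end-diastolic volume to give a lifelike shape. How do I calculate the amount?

**Best answer**

A frozen section gives a usable thickness only if the wall survives freezing, and the thin right ventricle can split with just one stroke volume inside. The watery medium probably expands as the freezing muscle loses its stretch, so looking sound after injection is no guarantee.

Predict stroke volume in millilitres as 0.175 × M^1.05, with heart mass M in grams, and give each ventricle half. For 3.5 g, that means about 0.33 mL, enough to outline the cavity. Your end-diastolic fill would be roughly three times too large. Draw off any excess before freezing.

The fraction rests on limited evidence, so try spare pigeon hearts first. Lower it if you find tears or escaped medium. If cavities collapse, look for leaks before adding more. Then keep one fraction for both breeds.

Align the long axis before freezing and cut transversely in 500 micrometre steps. Use the two most apical consecutive sections showing the muscular right atrioventricular valve, averaging ten readings per free wall in each. Exclude torn hearts, and treat the values as comparative, since living thickness may differ.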